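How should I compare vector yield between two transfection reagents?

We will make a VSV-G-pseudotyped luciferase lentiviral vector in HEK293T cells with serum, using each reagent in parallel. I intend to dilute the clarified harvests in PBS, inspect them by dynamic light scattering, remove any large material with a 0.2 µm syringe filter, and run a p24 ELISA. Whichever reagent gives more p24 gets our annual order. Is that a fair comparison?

Best answer: Measure p24 before filtration. Serum-grown VSV-G vector forms clusters that appear near 400-500 nm, and they persist in PBS because serum protein is scarce relative to virus. Your filter would remove about half the p24, so you would be ranking what gets through rather than what the cells made.

To identify the large material, dilute two aliquots of each harvest tenfold in prefiltered, calcium-free PBS, bringing one to 10% v/v fetal bovine serum. Keep the pH below 7.4 and read promptly. Measure both aliquots and their matching blanks before and after 0.2 µm filtration, with attenuation and measurement position fixed. Serum scatters light too, so look at the signal above the blank. If serum removes the large peak and that signal survives filtration, the peak is clustered vector and belongs in your yield.

Readings of p24 also vary with the diluent, so match serum, pH, calcium and standing time across harvests. Then run the ELISA on identically diluted, unfiltered samples and order the reagent with the higher yield.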